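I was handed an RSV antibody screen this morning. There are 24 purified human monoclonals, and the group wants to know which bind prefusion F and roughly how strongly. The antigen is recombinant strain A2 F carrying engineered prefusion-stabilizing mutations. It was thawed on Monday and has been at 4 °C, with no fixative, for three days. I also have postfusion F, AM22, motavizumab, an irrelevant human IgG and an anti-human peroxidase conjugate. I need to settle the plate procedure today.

Three days in the refrigerator would worry me if this were unfixed A2 virus. Native F on those particles refolds irreversibly, and its prefusion form can be scarce after sonication and almost gone by day three. I would then need a gentle, timed harvest, followed by same-day use or prompt fixation at an intermediate formaldehyde concentration.

My antigen, however, is a purified protein engineered to resist that refolding. The timescale for virions does not apply, so I have no reason to replace it or fix it. I will run an ordinary binding ELISA.

1. I will coat wells with 100 µL of the stabilized protein at 1 µg/mL in PBS overnight at 4 °C. Parallel wells will receive postfusion F or buffer alone.

2. I will wash with PBS containing 0.05% Tween 20, then block with 2% bovine serum albumin for an hour at room temperature.

3. I will add duplicate threefold dilutions of each antibody, starting at 10 µg/mL, and incubate for an hour. Every plate will include the usual controls: AM22 for prefusion F, motavizumab for both conformations, and the irrelevant IgG for background.

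4. I will wash, add the conjugate at its recommended dilution for an hour, and wash again. Then I will develop with TMB, stop with acid and read at 450 nm.

5. I will accept plates on which AM22 binds the stabilized protein, motavizumab binds both proteins, and the irrelevant IgG stays near background.

6. I will subtract the uncoated-well readings, fit four-parameter curves, and report half-maximal binding concentrations wherever the curves reach a plateau.

Antibodies that bind only the stabilized protein will be listed as prefusion-specific, and those that bind both proteins as recognizing shared sites. I can coat the plates this afternoon with the tube I was given.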